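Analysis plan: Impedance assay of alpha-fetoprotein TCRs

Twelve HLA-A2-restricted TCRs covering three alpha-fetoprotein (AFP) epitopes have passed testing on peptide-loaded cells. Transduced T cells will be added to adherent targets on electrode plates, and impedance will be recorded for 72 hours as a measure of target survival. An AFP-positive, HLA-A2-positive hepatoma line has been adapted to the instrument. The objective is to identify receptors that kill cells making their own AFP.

**Targets.** One line may present an epitope too sparsely to trigger useful receptors. The first run will therefore include the hepatoma, a derivative overexpressing full-length AFP, an unrelated HLA-A2-positive AFP transfectant, and AFP-negative counterparts.

**Endpoint.** At TCR-positive effector ratios from 1:1 to 1:50, percent killing will equal 100 × (1 − test index / index with untransduced T cells), using indices normalized at effector addition. IFN-γ will also be measured.

**Primary rule.** A target becomes evaluable for an epitope when any receptor against that epitope responds antigen-specifically. Responses to other epitopes do not qualify it. Exclusion requires failure on an evaluable target or reactivity without AFP. Epitopes lacking responders will be retested with higher expression and another background.

**Follow-up.** Survivors will be ranked within epitopes, including function in CD4 cells, and confirmed on patient-derived tumor cells.

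**Uncertainty.** Support for this precaution comes from a single HBV epitope. Discordant targets will be investigated by varying AFP within one background, then comparing backgrounds at matched AFP and HLA levels.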